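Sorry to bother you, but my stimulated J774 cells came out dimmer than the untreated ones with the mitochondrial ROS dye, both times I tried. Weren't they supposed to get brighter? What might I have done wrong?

Usually they do get brighter, but you may have done nothing wrong. My best guess is that the stimulated wells had fewer healthy cells left when you read them. Strong stimulation can kill or loosen J774 cells, which then wash away, and overnight LPS slows their growth while untreated cells keep dividing. Look under the microscope before and after washing. If the stimulated wells are sparser, use a shorter or weaker stimulus, wash gently and divide the signal by a Hoechst nuclear stain reading. On a cytometer, compare only live, single cells.

The next possibility is poor dye uptake. MitoSOX and similar dyes need the mitochondrial membrane potential to accumulate, and stimuli such as ATP, nigericin or prolonged LPS can lower it. If cell numbers look equal, stain spare wells with about 25 nM TMRM. A drop there supports this explanation, so measure earlier or load the ROS dye just before a short stimulus.

The staining itself could also be at fault, since old dye raises the background and too much harms mitochondria. Assuming you use MitoSOX, try a fresh aliquot at 2.5 µM in warm HBSS for 15 to 20 minutes at 37 °C in the dark, and read all groups after the same delay.

For your next attempt, run untreated cells, cells stimulated for about one, three and six hours, and a positive control given 10 µM antimycin A for 30 minutes, plus a dye-only blank. If you use ATP or nigericin, look 10 to 30 minutes after adding it instead, because the cells can die quickly.

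If antimycin gives no increase, check the dye and instrument settings first (about 510 nm excitation and 580 nm emission). If it works and your stimulated cells are still dimmer despite normal numbers, viability and TMRM, the decrease may be real under your conditions, and it is worth showing your supervisor with those controls.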